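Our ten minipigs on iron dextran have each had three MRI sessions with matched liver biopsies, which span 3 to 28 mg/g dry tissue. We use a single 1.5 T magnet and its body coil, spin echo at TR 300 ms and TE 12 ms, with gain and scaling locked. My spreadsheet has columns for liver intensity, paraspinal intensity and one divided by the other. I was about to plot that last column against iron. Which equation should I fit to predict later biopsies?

**Accepted answer:** Use ln(iron) = a + b × S, but take S from your liver column. Your last column contains the fluctuations of two tissues. That cost is worth paying when the intensity scale shifts between sessions, but you have locked yours. At TR 300 ms and these iron levels, expect division to loosen the fit. Muscle may be weak and erratic at short TR because of its long T1, though that explanation is untested.

Make sure each liver value is the mean of a vessel-free patch about 10 mm square on a central slice. Give each pig a random effect, let residual variance change with signal, and convert back with exp(a + b × S).

Support for skipping muscle is thin, so try both columns. Hold out one pig at a time and compare percentage errors against its biopsies. Rank correlation will not settle this, since two measures can order pigs identically while differing in precision. Stay with liver alone unless the ratio predicts better, and scan a phantom regularly to confirm that your scale holds.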